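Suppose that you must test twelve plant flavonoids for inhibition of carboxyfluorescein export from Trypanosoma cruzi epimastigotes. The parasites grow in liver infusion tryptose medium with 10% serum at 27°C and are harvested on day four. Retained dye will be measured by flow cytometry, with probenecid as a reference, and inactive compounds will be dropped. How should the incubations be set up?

Begin with what is being measured: a difference between cells in which a process runs and cells in which it is hindered. The only conditions specified so far were chosen for growth. Such conditions need not drive a particular process quickly, and if untreated cells accomplish little in the time allowed, hindering them makes little visible difference.

Here the process is dye export, and the setting most likely to be copied from the culture is 27°C. At that temperature, even probenecid moves very few cells beyond the control's range. A flavonoid of similar strength could be discarded as inactive.

For these parasites, 37°C reveals inhibition better than the growth temperature does, probably because warm controls export faster, although loading may also change. Screen at 37°C, with a parallel 27°C arm to describe activity at insect temperature. Keep both arms for every flavonoid, since warming does not help with all treatments.

Load one million cells in RPMI with 5 µM carboxyfluorescein diacetate for 30 minutes, and reserve an aliquot on ice to check loading. Spin, then allow 30 minutes in prewarmed, dye-free medium. Keep compound or vehicle present during both incubations, and use 7.5 mM probenecid as the reference. Gate at the 95th percentile of each temperature's own control, and accept a hit at 37°C only if the treated cells remain viable.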